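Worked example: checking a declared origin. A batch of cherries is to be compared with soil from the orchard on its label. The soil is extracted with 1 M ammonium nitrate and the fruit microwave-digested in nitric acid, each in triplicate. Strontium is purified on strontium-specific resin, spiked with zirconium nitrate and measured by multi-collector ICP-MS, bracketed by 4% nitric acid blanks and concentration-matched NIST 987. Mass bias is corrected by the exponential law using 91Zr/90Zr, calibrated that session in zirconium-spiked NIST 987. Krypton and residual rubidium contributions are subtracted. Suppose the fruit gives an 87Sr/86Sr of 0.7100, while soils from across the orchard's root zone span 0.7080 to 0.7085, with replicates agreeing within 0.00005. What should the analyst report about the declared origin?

We have a gap of 0.0015 between the fruit and the highest soil value, about two parts per thousand. Let's follow the strontium and see whether anything could create it.

Ammonium nitrate releases exchangeable strontium and leaves behind what is locked in minerals, so we approximate the pool that roots use, and we have sampled across the root zone. The tree moves some into its fruit, digestion dissolves that, and the resin recovers most of it. Both uptake and incomplete recovery can fractionate isotopes, and zirconium added afterwards cannot correct for either. However, our gap would need roughly four parts per thousand of fractionation in 88Sr/86Sr. Uptake and reasonable column recovery give roughly a few tenths, and plants favour light isotopes, which would lower the fruit's ratio.

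Next the strontium enters the instrument, where light ions are preferentially lost. Zirconium and strontium need not fractionate identically, so could the correction mislead us? We calibrated the zirconium ratio against NIST 987 in the same session, so that difference is absorbed into the calibration and largely cancels for purified, concentration-matched samples. Any remainder should be far below 0.0015. Blanks, krypton and rubidium have also been subtracted.

Could strontium have arrived by another route? Irrigation and fertiliser largely feed the soil pool we measured. A foliar spray could bypass it, but even at a ratio of 0.712 it would have to supply over 40% of the fruit's strontium, and nothing here suggests that.

We should report that the cherries are inconsistent with the declared orchard: 0.7100 against 0.7080 to 0.7085, a gap thirty times the replicate agreement. The measurement does not identify where they actually grew or establish deliberate mislabelling.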